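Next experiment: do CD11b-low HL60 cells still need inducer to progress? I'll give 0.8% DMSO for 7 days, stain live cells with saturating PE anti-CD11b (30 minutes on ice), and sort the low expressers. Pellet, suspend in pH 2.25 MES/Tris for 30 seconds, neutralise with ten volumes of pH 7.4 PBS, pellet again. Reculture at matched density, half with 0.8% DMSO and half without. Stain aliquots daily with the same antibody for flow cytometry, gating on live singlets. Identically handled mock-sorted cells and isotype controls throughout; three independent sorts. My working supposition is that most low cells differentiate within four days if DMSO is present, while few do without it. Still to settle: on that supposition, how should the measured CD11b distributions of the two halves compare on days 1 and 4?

A cell in your low gate has spent a week in DMSO but displays little CD11b, so it picks up little antibody on ice, where internalisation is minimal. It then meets acid for 30 seconds. Could it emerge still fluorescent? Some antibody may survive, but that cell was already dim when saturated, and division and turnover will dilute the remainder. Because you restain with the same conjugate, any site still occupied counts much as a freshly stained one would. Carryover cannot make it CD11b-high.

The acid could also injure it. However, the exposure is brief, MES/Tris has little buffering capacity at that pH, and ten volumes of PBS should end the shock promptly. Some cells may die, but your live gate excludes them, and both halves come from the same washed pool. Erasing the contrast would take heavy, selective loss of responsive cells, which is unlikely, and your mock-sorted cells will reveal general damage.

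Meanwhile, its DMSO has diffused away within minutes of washing. Back at 37°C, it either meets inducer again and resumes progressing after a few hours' interruption, or remains without it. Building up surface CD11b then takes days.

On your supposition, day 1 should show two mostly low, largely overlapping distributions, probably with a small brighter shoulder in the DMSO half. By day 4 they should clearly separate, with most DMSO-treated cells CD11b-high and a residual low population, while the withdrawn half stays mostly low with a small high tail from already committed cells. Your protocol should show that difference faithfully.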